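When a phage with separate sugar-binding and protein-binding tail proteins infects a smooth host, one carrying O-antigen, it can strictly require a lipopolysaccharide core sugar yet plaque almost normally on truncation mutants lacking that sugar. Plating on the usual truncation panel then wrongly rules out the core, and receptor mapping in rough cells finds a protein that wild-type infection does not need.

This happens with Gifsy-1 on Salmonella Typhimurium S-13. O-antigen keeps the tail tip from reaching outer membrane proteins, and attachment to smooth cells depends on the side tail fiber binding the core's branch galactose, Gal II. Truncating the core also removes O-antigen, opening a route through OmpC that does not need Gal II.

In Typhimurium, delete waaB in the smooth parent to remove Gal II, confirm by silver staining that O-antigen remains, and complement the mutant. For one deletion, one plasmid and a gel, this reveals a Gal II requirement that plating on truncations misses. It cannot test main-chain sugars.

Measure adsorption even on mutants that plaque. Mix 200 µL of cells at 10^9 CFU/mL with 200 µL of phage at 10^7 PFU/mL for 20 minutes at 37°C. Spin for 2 minutes at 12,000 rpm and 4°C, then titre the supernatant against a cell-free control. This exposes a core contribution that plating barely registers, although a partial defect cannot show that smooth cells strictly require the sugar.

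Compare truncations with a complete-core rough control, made by deleting O-antigen synthesis genes, to separate core loss from O-antigen loss. Delete candidate protein receptors in both smooth and rough backgrounds. This doubles the deletions but identifies proteins that matter only once O-antigen is gone.

In any smooth host, cutting the core below the O-antigen attachment point changes two things, so a sensitive truncation cannot prove a sugar dispensable in wild type. The complete receptor switch and the usefulness of waaB shouldn't be assumed for other tail proteins or core types. Take these precautions by default, with a side-branch deletion wherever your core allows one, since a few strains cost less than a wrong receptor assignment.

The usual approach is right when the host already lacks O-antigen, or when you only need to know whether a mutant remains susceptible. Likewise, if the rough control is sensitive and a truncation resists until complemented, infection of rough cells needs that part of the core.

If the rough control resists, pursue O-antigen as the receptor. If the smooth branch mutant resists while truncations plaque, map receptors in smooth cells. If everything plaques but truncations adsorb poorly, test binding to other core sugars by lipopolysaccharide competition on smooth cells. If everything plaques and adsorbs normally, delete candidate proteins in wild type and leave main-chain dependence unresolved.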